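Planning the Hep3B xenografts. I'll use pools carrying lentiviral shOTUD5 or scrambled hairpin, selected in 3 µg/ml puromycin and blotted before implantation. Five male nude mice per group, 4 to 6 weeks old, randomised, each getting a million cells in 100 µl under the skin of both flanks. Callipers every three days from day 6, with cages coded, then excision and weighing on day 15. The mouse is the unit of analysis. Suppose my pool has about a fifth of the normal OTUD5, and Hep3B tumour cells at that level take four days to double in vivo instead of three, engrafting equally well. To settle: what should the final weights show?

I'll start with the growth arithmetic. Fifteen days allows five control doublings, or 32-fold expansion, against 3.75 knockdown doublings, or about 13.5-fold. That gives a ratio of 0.42. If a million cells weigh roughly 2 to 4 mg, I get about 65 to 130 mg against 25 to 55 mg, before allowing for early cell loss and host stroma. At those sizes, I wouldn't expect the controls to plateau and let the knockdowns catch up.

Could the knockdown fade without puromycin? The hairpin is integrated, so division won't dilute it, and widespread silencing within two weeks is unlikely. Undepleted cells would gain only about 2.4-fold on their neighbours over the whole experiment. Even if a tenth of the inoculum escaped immediately and grew at the control rate, the pool would expand about 15.3-fold, moving the ratio only to 0.48. To erase the difference, most cells would have to recover OTUD5 within the first few days, and I see no reason for that.

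I also wonder how much time engraftment takes out of the fifteen days, since Hep3B can be slow to establish. A shared lag of three days leaves four doublings against three, giving a ratio of 0.5. Six days leaves three against 2.25, giving about 0.6. That would make the tumours considerably smaller and the early calliper readings uninformative, but it preserves the difference at excision. Equal fractional cell loss at injection cancels from the ratio.

So I expect the shOTUD5 tumours to be clearly lighter, at about half the scrambled weight, or roughly 40 to 60%, using each mouse's two-flank average. Absolute weights are less certain, but controls of a few tens of milligrams to around 100 mg would fit these rates. Loss of knockdown is unlikely to mask the effect by day 15.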